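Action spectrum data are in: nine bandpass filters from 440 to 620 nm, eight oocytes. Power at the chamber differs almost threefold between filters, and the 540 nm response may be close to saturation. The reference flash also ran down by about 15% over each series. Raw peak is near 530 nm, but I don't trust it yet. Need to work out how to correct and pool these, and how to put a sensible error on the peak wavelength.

I'll correct each oocyte separately before pooling, in this order:

- For rundown, I'll divide each response by the reference amplitude interpolated to that moment, relative to its starting value.
- I'll convert power to relative photon flux by multiplying by wavelength.
- Dividing by flux only works in the linear range, so I need an intensity series at 540 nm. I'll fit R = Rmax × I/(I + K), convert every response to its equivalent intensity, K × R/(Rmax − R), and divide that by the delivered flux.
- I'll scale each spectrum by its mean across wavelengths, since scaling to the maximum spreads one point's noise everywhere.

For the peak, I'll fit a rhodopsin template, or a Gaussian over the top five or so points, to each oocyte and report the mean with a 95% confidence interval (2.36 times the SEM for eight cells). That omits shared errors in filter centres and power calibration, which I'll state separately.

Saturation flattens the top, so I'll refit without 540 nm. If the peak moves by more than about 5 nm, or that response exceeds roughly 80% of Rmax, I'll repeat three or four oocytes with dim, photon-matched flashes in shuffled order. The same applies if I can't get the intensity series to fit. Until then, 530 nm stays provisional.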